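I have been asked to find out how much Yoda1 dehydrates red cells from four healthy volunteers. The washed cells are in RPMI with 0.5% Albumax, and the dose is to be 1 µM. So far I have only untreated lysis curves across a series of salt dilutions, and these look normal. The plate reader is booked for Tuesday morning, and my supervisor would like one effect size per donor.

A morning will not be enough. This dose dehydrates cells within 30 minutes in saline with 2 mM calcium, but takes about 6 hours to show in RPMI/Albumax, probably because 0.42 mM calcium limits Gardos channel activation. Stopping by 3 hours would likely leave me with overlapping curves and a false negative.

I will rebook for 0.5, 3, 6 and 24 hours at 37 °C, pairing every sample with that volunteer's vehicle control. To prove the stock works, I will also dose cells for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

For each curve, I will add 10 µL of suspension to 250 µL of each salt dilution, wait 5 minutes, spin, and read supernatants at 415 nm. A four-parameter sigmoid gives the half-lysis tonicity, C50. My effect size is treated minus vehicle C50, with negative values indicating dehydration.

The evidence for this timing is thin, so I will pilot one donor and confirm late shifts by measuring pellet water.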